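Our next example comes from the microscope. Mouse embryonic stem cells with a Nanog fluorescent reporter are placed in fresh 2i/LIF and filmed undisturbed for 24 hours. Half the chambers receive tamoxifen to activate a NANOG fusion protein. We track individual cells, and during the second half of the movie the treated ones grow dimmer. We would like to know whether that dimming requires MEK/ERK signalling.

Notice how old the medium is when the cells dim. Around eight hours after feeding, phosphorylated ERK reappears in 2i, with or without tamoxifen. CHIR99021 raises it despite the MEK inhibitor, by a mechanism we don't understand. So most of your movie may show cells with active ERK.

The movie you need uses 1 µM PD0325901 alone in serum/LIF, which keeps ERK suppressed all day. Film it beside serum/LIF with no inhibitor, 3 µM CHIR99021, and both drugs, after two passages of adaptation. Give each medium induced and uninduced chambers, and verify NANOG activation. At 18 hours, take background-subtracted median intensities and compute one minus induced over uninduced. Use at least three independent cultures.

Your camera cannot see ERK here, and not every laboratory gets the same result. So harvest sister dishes at 1, 4, 8, 12, 16 and 24 hours, and blot phosphorylated and total ERK. If dimming disappears where suppression holds and continues where it lapses, infer dependence. You may claim independence only if cells dim with ERK verifiably suppressed throughout.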